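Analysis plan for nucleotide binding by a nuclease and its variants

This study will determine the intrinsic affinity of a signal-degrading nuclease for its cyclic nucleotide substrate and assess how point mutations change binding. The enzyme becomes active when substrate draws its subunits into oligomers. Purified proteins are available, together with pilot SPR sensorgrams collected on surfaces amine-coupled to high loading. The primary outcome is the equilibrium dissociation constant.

Pilot values will be treated as apparent, because dense surfaces can permit assembly and cleavage, with product departure making binding seem many times weaker. We will measure substrate and a confirmed non-cleavable analogue at about six densities and plot KD against immobilised response. The primary estimate will be the substrate's low-density plateau, checked for agreement with a density-independent analogue value. If no plateau is reached, we will report an upper bound. Variants will be compared using the analogue. Because supporting evidence is sparse, no fixed correction will be applied.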